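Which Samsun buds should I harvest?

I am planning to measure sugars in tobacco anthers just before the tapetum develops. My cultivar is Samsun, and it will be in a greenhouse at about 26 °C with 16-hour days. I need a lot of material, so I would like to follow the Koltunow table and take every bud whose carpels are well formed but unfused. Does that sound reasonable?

It may be, but test it first. In Xanthi at 23 °C with 9-hour days, the inner tapetum forms before the carpels fuse, so an open pistil can accompany stage −5 anthers. Slow carpel closure is probably responsible, though cultivar, lighting or counting the inner layer alone as tapetum might be. Whether greenhouse Samsun behaves similarly is an open question.

Section about ten buds from several plants, covering pistil lengths of roughly 0.5–1.5 mm and including several with almost closed tips. For each, write down separately whether the carpels are fused, whether there is an inner tapetum and whether there is an outer one. Looking only for a complete ring would miss the early inner layer.

Is this check certain to protect your harvest? No. A small sample could miss a brief overlap, which is why the almost closed buds matter most, and it speaks only for the conditions you test.

If the tapetum turns up only with fusion, harvest by the carpels. If even one unfused bud has an inner tapetum, section an anther from each bud before pooling the rest.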